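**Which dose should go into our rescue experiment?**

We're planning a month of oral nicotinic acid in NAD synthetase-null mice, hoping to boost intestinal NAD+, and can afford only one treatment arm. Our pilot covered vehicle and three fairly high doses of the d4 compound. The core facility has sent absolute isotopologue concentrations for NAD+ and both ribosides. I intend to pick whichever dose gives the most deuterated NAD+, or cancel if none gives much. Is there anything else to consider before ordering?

**Best answer:** That rule could cancel a working treatment. BST1 can substitute the body's nicotinamide for the deuterated base on nicotinic acid riboside, so your nulls may make plenty of NAD+ containing no deuterium.

Rank doses by mean total NAD+ concentration minus the vehicle mean, including M+0, and compare confidence intervals. An M+0 increase accounting for the gain fits this bypass, provided labeled nicotinic acid riboside and unlabeled nicotinamide riboside also climb. Little is known beyond single large doses, so remeasure total NAD+ against vehicle early in your month of treatment.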